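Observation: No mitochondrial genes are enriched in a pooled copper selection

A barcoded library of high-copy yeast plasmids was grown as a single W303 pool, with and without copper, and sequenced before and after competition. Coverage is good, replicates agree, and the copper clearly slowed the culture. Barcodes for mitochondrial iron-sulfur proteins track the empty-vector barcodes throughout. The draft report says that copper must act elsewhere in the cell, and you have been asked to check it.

**Explanation.** Barcode enrichment measures a growth advantage, so it depends on the host just as individual growth curves do. With Hap1 working, W303 can gain nothing from additional ferredoxin even though copper damages that protein. Deeper sequencing cannot recover an advantage that never existed.

**Action.** Withhold the conclusion and build a small mitochondrial pool in BY4741, where faulty Hap1 provides a mild handicap. Reset the copper dose to slow growth without arresting it, and run three independent competitions. For each gene, calculate the change in ln(gene reads/vector reads) per hour, then subtract the copper-free value. Retest positive scorers individually and assay their proteins for iron loss.

Resist using an antioxidant knockout to strengthen the selection. A true target could remain neutral there or even drop out of the pool.

**Alternative.** If you must keep W303, compete partial loss-of-function mutants against their parent in barely inhibitory copper, and look for copper-dependent depletion.

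**Confidence.** This background dependence is known only for one protein and metal, and its mechanism is unsettled. Check it by including ferredoxin in both hosts.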